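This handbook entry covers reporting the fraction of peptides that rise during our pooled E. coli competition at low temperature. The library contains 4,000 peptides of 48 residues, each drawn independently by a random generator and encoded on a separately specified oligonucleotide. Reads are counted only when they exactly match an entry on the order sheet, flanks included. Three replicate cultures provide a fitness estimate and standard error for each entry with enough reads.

When sequences are discovered from reads, mutant relatives can pass filters in every replicate, and one family can occupy a fifth of the dataset. Such data need clustering before analysis. Here, only exact matches to independently generated sequences are counted. Mutants cannot add rows, and chance near matches across 48 residues are vanishingly unlikely, so ordinary counting is correct.

1. Count the entries passing the read threshold, n. Each is an independent draw and belongs in the denominator.
2. Count those rising significantly, k, using a criterion fixed beforehand so that the results cannot influence it.
3. Report k/n with a 95% Wilson interval. A binomial interval is appropriate because no ancestor is counted repeatedly.
4. Fit any predictors of fitness at the peptide level, weighting by 1/SE² to reflect precision. A family term would add nothing.
5. State how many of the 4,000 were measurable, because harmful peptides may have vanished early. Describe hits as outgrowing the pool average, which even a harmless peptide can do.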